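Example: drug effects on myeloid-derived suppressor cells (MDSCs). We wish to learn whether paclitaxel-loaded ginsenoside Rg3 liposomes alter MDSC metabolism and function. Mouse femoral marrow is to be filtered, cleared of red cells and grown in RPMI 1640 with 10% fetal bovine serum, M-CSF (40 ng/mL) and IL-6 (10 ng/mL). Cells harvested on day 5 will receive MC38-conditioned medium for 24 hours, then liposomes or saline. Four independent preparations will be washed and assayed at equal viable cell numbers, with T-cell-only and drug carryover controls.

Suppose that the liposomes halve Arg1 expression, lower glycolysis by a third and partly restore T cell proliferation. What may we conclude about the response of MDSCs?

The final measurements belong to whatever the marrow becomes in culture. Filtration and red cell lysis leave progenitors, monocytes and many neutrophil-lineage cells. The usual route to MDSC-like cells uses GM-CSF with IL-6, whereas M-CSF at 40 ng/mL for five days is essentially a recipe for macrophages. Granulocytic cells receive little survival support and largely die, while monocytic precursors mature, lose Ly6C, gain F4/80 and adhere. IL-6 is unlikely to prevent this, since it can itself favour macrophage differentiation. Dendritic cells are a lesser concern without GM-CSF or Flt3 ligand.

Harvesting then selects among the survivors. Scraping recovers mostly macrophages, while collecting only floating cells leaves most of the culture behind and gives a small, mixed population that may include immature monocytes. A day in MC38-conditioned medium can induce Arg1 and suppressive activity, but is unlikely to reverse maturation. A few contaminating macrophages would matter little, but here they will probably be the majority, and they take up liposomes avidly.

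Washing, equal viable cell numbers and carryover controls deal reasonably with cell loss and with paclitaxel reaching the T cells. They do not establish identity, and neither do the readouts, because tumour-conditioned macrophages also express Arg1, use glycolysis and suppress T cells. All three changes could therefore occur with no MDSCs present.

The results would show that the liposomes reduce Arg1, glycolysis and suppression in tumour-conditioned, marrow-derived cells that are most likely macrophages. They would not establish an MDSC response. For that, the marrow should be cultured with GM-CSF and IL-6 for about four days, checked for CD11b, Ly6C, Ly6G, F4/80, CD11c and MHC II, and sorted into subsets before treatment. The main findings should then be confirmed in suppressive MDSCs isolated from MC38-bearing mice.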